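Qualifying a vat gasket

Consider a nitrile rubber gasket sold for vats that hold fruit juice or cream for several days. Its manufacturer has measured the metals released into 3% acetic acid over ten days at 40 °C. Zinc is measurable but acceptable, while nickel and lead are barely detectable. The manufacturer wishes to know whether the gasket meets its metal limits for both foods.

Two simulants are needed, because the harsher one depends on the element and the formulation. Acid usually extracts more zinc, but 50% ethanol, which stands in for cream, can extract enough nickel or lead to overturn a clear pass. For lead, the gap in some elastomers exceeds two orders of magnitude.

Expose separate replicates to the two liquids under identical conditions. For every element, take the result as max(acid concentration, ethanol concentration) and compare it with the limit. No established factor converts one into the other, so cream contact remains untested until both are measured.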